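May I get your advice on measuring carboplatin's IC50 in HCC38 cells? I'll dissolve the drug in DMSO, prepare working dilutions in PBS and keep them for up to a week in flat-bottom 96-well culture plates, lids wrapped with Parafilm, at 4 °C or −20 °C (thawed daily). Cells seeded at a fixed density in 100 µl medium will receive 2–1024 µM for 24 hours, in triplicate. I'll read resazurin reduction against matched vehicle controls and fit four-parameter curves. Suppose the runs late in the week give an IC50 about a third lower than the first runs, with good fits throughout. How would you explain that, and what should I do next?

The likeliest explanation is that your stored dilutions are losing water, so the later cells receive more carboplatin than the labels say. I would not interpret the shift as greater sensitivity or pool the early and late IC50s. Repeat the measurement with dilutions made on the day.

An IC50 a third lower requires solutions about 1.5 times as concentrated, which means losing a third of their volume, or roughly 30 µl from a 100 µl well. That is plausible over a week in this container. Flat-bottom wells expose a large surface for their volume, culture lids are designed to allow gas exchange, and Parafilm around the rim does not seal individual wells. Cold slows the loss, but water can still migrate to the lid or sublime from ice, and daily warming and opening add to it. Edge wells usually suffer most.

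Good fits offer no reassurance, because concentrating every dilution by a similar factor slides the curve along the log dose axis without changing its shape. Vehicle controls stored alongside may account for the rising DMSO concentration, but they cannot correct the drug dose. Inactivation of the platinum by DMSO would push the IC50 upward. Slow conversion to more reactive chloride-containing species in PBS could push it downward and may contribute, which is another reason to avoid storing these dilutions.

To confirm the cause, measure the volume remaining in edge and centre wells across a week. Then test fresh, plate-stored and tightly capped tube-stored dilutions on the same batch of cells. If only the plate-stored series shifts, in proportion to its volume loss, evaporation explains it. If both stored series shift, suspect chemical change.

For the value you report, dissolve carboplatin in water, dilute it immediately before dosing and use at least three independent runs.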